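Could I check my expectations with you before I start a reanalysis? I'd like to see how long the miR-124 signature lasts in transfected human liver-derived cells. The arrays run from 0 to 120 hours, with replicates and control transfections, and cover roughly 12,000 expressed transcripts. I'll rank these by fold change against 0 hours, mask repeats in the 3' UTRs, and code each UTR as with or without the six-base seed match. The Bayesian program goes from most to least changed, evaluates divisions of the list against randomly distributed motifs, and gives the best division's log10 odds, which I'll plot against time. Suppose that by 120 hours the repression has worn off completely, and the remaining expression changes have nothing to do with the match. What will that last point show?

The first thing I'd consider is that the program keeps the best of thousands of divisions, so even a meaningless ranking will give it something to report. However, neighbouring divisions share nearly all their transcripts, so they amount to far fewer independent tries than 12,000. Chance should produce a best excursion of roughly two to three standard deviations, which is worth about one or two log10 units as a raw likelihood ratio. A Bayesian comparison normally reduces that further, because the divided model pays for its extra freedom. By contrast, a real seed effect involving hundreds of transcripts can give tens of log units. The search could lift the floor slightly, but it would not imitate a strong signature.

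The other question is what separates 120 hours from 0 hours besides miR-124. The cells will be denser, older and further from the transfection, and none of that cancels in your fold change. If those changes favoured long UTRs or a particular base composition, they would also sort the seed matches, since longer UTRs contain more hexamers by chance and masking repeats doesn't remove that bias. But this would be an association between expression and the match, which your supposition excludes. Expression changes can be large without affecting the score, provided matching transcripts are scattered evenly through the ranking. If the real data do show a late peak, your control transfections, ranked the same way, will help identify its source.

Under your assumption, the 120-hour point should fall back to the baseline, with log10 odds near zero, perhaps up to one or two depending on the priors, and far below the peak during active repression. The best division will sit at an arbitrary position with no biological meaning. Shuffling the ranking will give you the exact floor to draw on the plot, and I'd expect the last point to lie within that band.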